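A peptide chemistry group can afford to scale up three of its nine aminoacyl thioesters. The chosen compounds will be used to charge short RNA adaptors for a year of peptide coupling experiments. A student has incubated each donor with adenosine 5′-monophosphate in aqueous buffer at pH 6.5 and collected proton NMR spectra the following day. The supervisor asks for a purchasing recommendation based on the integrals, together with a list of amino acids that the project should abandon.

**Question 1. Can these spectra justify abandoning an amino acid?**

They cannot, because the acceptor itself suppresses the reaction. A 5′-phosphate monoester carries more negative charge than the diester at an RNA terminus. That probably raises the diol's pKa, although the explanation is inferred from reactivity trends. Weak conversion may therefore conceal a perfectly useful donor. Unphosphorylated adenosine is the better predictor, since its reactivity resembles a diester's and its primary alcohol is hardly acylated.

**Question 2. Which measurements should determine the shortlist?**

Repeat all nine reactions on adenosine. Mix 20 mM nucleoside with 200 mM donor, amine unprotected, in 0.5–1 M MES at pH 6.5 and room temperature. Deal with poor solubility by lowering the nucleoside to 2 mM. Collect spectra over at least 24 hours and integrate the H1′ signals:

Yield = (2′-ester + 3′-ester + bis-ester) / all nucleoside species.

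A simple alanine donor should convert about a fifth to a quarter. Establish that the diol is responsible by testing 2′-deoxy and 2′,3′-dideoxy nucleosides, which should remain almost untouched. Because laboratories have not all seen the same behaviour, include a matched monophosphate tube to find out how much the original screen understated conversion.

**Question 3. What must happen before the money is spent?**

Try the promising donors on a labelled adaptor paired with its complement. An unpaired strand also reacts at internal 2′-hydroxyls, exaggerating the supply of correctly charged adaptor. Separate products on a cold denaturing gel near pH 5 so that the esters survive, and include a 3′-phosphate version of the labelled strand in a duplex, which should give almost no product.

Let these RNA results settle any near tie for third place, and use the intended end geometry because overhangs and folds affect yield. Buy the three donors that perform best at this stage.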